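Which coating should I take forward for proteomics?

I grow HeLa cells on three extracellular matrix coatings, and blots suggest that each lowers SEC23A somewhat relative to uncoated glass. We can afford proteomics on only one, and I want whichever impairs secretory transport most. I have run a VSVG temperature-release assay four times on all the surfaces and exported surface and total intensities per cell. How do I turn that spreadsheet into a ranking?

Rank the coatings by inhibition in high VSVG expressers, and show the other expression classes alongside. Reduced SEC23A mainly affects heavily loaded cells, probably because SEC23B covers lighter demand. Think of roughly 20 to 30% inhibition in bright cells and 10% or less in the rest. One average per coating, or a filter against overexpression, could leave you ranking noise.

1. Restore any healthy, cargo-positive cells you removed for being bright or lacking surface signal. Check that the images aren't saturated. Keep cells where surface staining plateaus, since capacity may become limiting there, and titrate your antibody to make sure it isn't the cause.

2. Score each cell as (surface − background) / (total − background), using each channel's own background.

3. In each run, use total fluorescence on uncoated glass to set boundaries for every surface. No standard exists, but the bottom 40%, next 40% and top 20% are a sensible start. Settle this before comparing coatings. You want at least 50 to 100 cells per class, surface and run.

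4. For each class and run, compute R = median score on the coating / median score on glass. Percentage inhibition is 100 × (1 − R).

5. Tabulate the classes separately and rank by mean log R in the high class. Test log R against zero across your four runs. Use each run's log R(high) − log R(low) to test whether load matters.

Before spending the money, plot score against expression and look for a gap that widens with load. Shift the cutoff to see whether your winner holds. Confirm similar expression within classes, because coatings can affect transfection. If one has few bright cells, image more or raise expression before dismissing it. A SEC23A/SEC23B double knockdown is a useful positive control, even at ordinary loads.

Evidence for those effect sizes is limited, so trust your own curves. The winning coating won't necessarily impair endogenous secretion, which needs a separate check.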